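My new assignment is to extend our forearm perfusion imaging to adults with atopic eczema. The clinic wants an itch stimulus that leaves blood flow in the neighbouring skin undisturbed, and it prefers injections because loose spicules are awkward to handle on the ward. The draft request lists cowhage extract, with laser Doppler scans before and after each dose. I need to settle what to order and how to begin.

The extract is a poor starting point. In healthy forearms, cowhage spicules dilate about 1 cm², while injection produces a flare about ten times bigger. My best bet is that it recruits the mechano-insensitive C-fibres on which widespread flare depends. The route could matter through deeper delivery or through more material reaching more endings, and I have no reason to prefer either.

Injected β-alanine and BAM8-22 both itch without widespread flare in healthy skin, often with mild pain. I expect something similar in eczema, but diseased skin needs checking in a few volunteers first.

I will give them 50 µL of BAM8-22 at 0.04 mg/mL intracutaneously, with vehicle to show the needle's contribution and histamine to check flare detection. I will scan at baseline, 1.5 and 3.5 minutes, and rate itch and pain separately. My provisional boundary will be about 1 cm² of raised perfusion, allowing for slight local overshoot.

I am ordering BAM8-22, and will book the full series only if those patients itch while their perfusion changes stay local.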